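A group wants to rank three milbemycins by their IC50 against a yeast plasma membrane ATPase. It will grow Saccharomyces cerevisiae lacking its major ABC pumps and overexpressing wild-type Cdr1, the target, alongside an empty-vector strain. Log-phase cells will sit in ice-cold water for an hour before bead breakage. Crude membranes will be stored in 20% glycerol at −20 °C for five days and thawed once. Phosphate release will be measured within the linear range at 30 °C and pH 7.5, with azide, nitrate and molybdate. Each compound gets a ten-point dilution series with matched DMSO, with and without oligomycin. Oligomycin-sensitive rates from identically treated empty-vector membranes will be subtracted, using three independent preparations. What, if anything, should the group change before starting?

The quantity being ranked is inhibition of Cdr1, so we need enough Cdr1 activity and a background that subtracts cleanly. Let us follow the membranes from the culture onwards.

An hour in ice-cold water does more than chill the cells, because it also removes glucose. That lets the proton pump Pma1 fall into its less active state, which helpfully lowers the background. Starvation might reduce Cdr1 activity somewhat, but it is overexpressed, and all three compounds will meet the same preparations.

Glycerol at 20% will not keep the samples liquid at −20 °C, and some activity may be lost. Still, five days with one thaw is modest handling. Losing some active enzyme would mainly shrink the signal rather than reorder the inhibitors.

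Azide, nitrate and molybdate suppress mitochondrial ATPase, vacuolar ATPase and phosphatases, respectively, while pH 7.5 further disfavours Pma1. Could azide inhibit Cdr1 too? It impairs efflux in living cells by depleting ATP, but here ATP is supplied. Molybdate also participates in phosphate detection, though the small amount added is common to all wells.

Oligomycin inhibits mitochondrial ATPase as well as Cdr1, which would mislead if every sensitive rate were credited to the pump. The empty-vector subtraction addresses this, and running the dilution series on those membranes also accounts for milbemycin effects on other enzymes. Matched DMSO covers the solvent, and the linear range guards against substrate depletion.

That leaves the membranes themselves, which also soak up greasy compounds such as milbemycins. The IC50 values will therefore be apparent values that depend on how much membrane is present. This limits comparison with other assays, but a ranking under shared conditions remains meaningful.

I would have the group start as planned, with no change to the design. The one precaution is to run all three compounds side by side on each preparation at the same membrane concentration. I am fairly confident that this will give a sound ranking, with compounds treated as tied when their differences fall within the variation among the three preparations.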